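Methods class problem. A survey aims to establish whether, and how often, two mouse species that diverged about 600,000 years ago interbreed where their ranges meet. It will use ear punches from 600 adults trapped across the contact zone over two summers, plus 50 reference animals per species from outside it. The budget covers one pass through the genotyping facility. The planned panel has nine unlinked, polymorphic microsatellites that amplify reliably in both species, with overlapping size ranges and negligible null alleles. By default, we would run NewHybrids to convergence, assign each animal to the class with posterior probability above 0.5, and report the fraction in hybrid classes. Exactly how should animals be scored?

Scoring depends on what these markers can distinguish. Reliable amplification and negligible null alleles remove the worry of heterozygous hybrids being misread as homozygotes, and unlinked loci suit the NewHybrids model. But sizing a microsatellite also merges alleles of different ancestry that happen to share a length. Over 600,000 years, repeats in mice will have expanded and contracted many times, and your size ranges overlap. Allele frequencies may still differ usefully, but you cannot assume that any locus is diagnostic, and 50 references per species will miss some rare shared alleles.

Even nine perfectly diagnostic loci would have limits. They would identify F1s well, and a first backcross would look pure only once in 512 cases. A second backcross, however, would look pure with probability 0.75 to the ninth power, about 8%, and a third about 30% of the time. Shared alleles make all these distinctions harder.

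The 0.5 cutoff then turns ambiguous animals into definite counts. If just 1% of pure animals were misclassified, you would report about six hybrids among 600 with no interbreeding at all. Raising the cutoff would trade those errors for missed backcrosses, while running to convergence adds no information. Simulations from the reference genotypes could expose the problem, but only after your single genotyping pass was spent.

The risk of confusing rare interbreeding with none is too high for a scoring rule to fix, so change the panel first. Spend the pass on roughly 100 to 200 SNPs spread across the genome, chosen for fixed differences between the species. I am assuming that sequence data exist to choose them; otherwise, use reduced-representation sequencing, on fewer animals if necessary. Retain loci that prove diagnostic in your references, then score each animal by hybrid index and interspecific heterozygosity. F1s will have an index near 0.5 and heterozygosity near one, and first backcrosses an index near 0.25 or 0.75 and heterozygosity near half. Report F1s and later-generation admixed animals as separate fractions, with confidence intervals.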